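Topology predictors are meant to count the helices with which a protein crosses a membrane. Programs with similar scores on broad benchmarks can differ sharply within one family. Why they fail is unknown, although related sequences probably repeat any weakness. Users should therefore test them on well-characterised family members.

More generally, a number describes the class on which it was obtained, and makes other classes seem more like that one than they are.

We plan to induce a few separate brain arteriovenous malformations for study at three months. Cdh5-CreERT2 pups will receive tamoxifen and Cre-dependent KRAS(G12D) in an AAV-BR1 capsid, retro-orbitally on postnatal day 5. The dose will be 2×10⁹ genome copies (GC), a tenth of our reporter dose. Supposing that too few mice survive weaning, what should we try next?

The reporter dose is our broad benchmark, and sparse lesion induction is the particular family. Since labelling seeks many cells, while lesions probably arise from rare initiating events, we should suspect an excessive dose. Merely halving it could lose another cohort and suggest, wrongly, that adult studies are impossible. Unlike the predictors' users, we have no known examples to consult for this capsid in pups of this age, and must obtain them by titration.

With AAV-PHP.V1-CAG-DIO-KRAS(G12D) in these pups, even 1×10⁹ GC gives nearly 60 lesions and reduces survival, whereas about 3×10⁷ GC gives roughly two and permits adulthood. Those amounts cannot be assumed for BR1. Survey whole brains from affected pups, where dozens of lesions would support the suspicion. Then cut the dose at least tenfold, piloting perhaps 2×10⁸, 6×10⁷, 2×10⁷ and 6×10⁶ GC. Choose whichever gives the desired count with survival to three months.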